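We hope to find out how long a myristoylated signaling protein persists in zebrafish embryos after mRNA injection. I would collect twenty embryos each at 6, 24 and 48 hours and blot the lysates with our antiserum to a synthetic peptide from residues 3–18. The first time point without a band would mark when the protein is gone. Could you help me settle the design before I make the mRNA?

Add a C-terminal YFP and follow total protein with anti-GFP. Gly2-dependent acylation hides intact Plasmodium calpain fragment fusions from one N-terminal peptide serum, so treat yours as at risk of giving blank lanes while protein remains.

Inject wild-type and nonmyristoylatable G2A mRNAs into separate embryos. Probe for the tag, strip, and reprobe with your serum. A clearly lower serum-to-tag ratio for wild type means that the serum undercounts it. Score persistence at all three times from the wild-type anti-GFP band.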